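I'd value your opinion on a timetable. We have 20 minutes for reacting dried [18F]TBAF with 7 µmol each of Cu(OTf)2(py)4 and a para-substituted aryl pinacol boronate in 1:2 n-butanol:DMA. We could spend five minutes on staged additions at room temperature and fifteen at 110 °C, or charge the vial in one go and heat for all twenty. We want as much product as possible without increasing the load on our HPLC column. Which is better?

Your schedules take equally long, so decay cancels out. The difference is that only one lets some components interact before the rest arrive. Unheated minutes look idle, but in a reaction with several partners they can allow a useful intermediate to accumulate, and a longer spell of heat needn't make up for its absence.

For your system, that intermediate is probably a copper–fluoride complex that takes up the aryl group more easily. The explanation is unproven, but with fifteen minutes of heating, charging everything together can leave you with only half the conversion. I wouldn't rely on five more hot minutes to close that gap. You might then feel forced to add precursor, putting on your column exactly the burden you hope to avoid.

Choose the staged schedule, and give the whole five minutes to copper and fluoride alone. Have the [18F]TBAF in 200 µL n-butanol, add about 4.9 mg of copper complex in 100 µL DMA, and stir at room temperature. At minute five, add the boronate in 300 µL DMA and start heating. Since the twofold benefit is known for just one substrate, repeat each schedule a few times with yours, and do so before allowing any increase above 7 µmol.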